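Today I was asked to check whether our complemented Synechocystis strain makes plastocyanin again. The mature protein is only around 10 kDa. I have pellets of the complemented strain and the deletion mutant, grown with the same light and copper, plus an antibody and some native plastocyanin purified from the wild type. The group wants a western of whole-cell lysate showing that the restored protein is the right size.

If my band came out above the standard, I would be tempted to blame an uncleaved targeting peptide. Yet lysate alone can hold back a small protein on a gel, and a clean standard cannot distinguish those explanations. I only know of that happening with CfaB in one laboratory's system, so I should let my own gel tell me.

The reference I need from the outset is purified plastocyanin in deletion-mutant lysate. I will combine them before the sample buffer goes in, at roughly the expected test intensity, and keep cell equivalents constant. Pure protein, the mixture, the complemented strain and the untouched mutant will go next to each other.

If the complemented band matches the mixture and the mutant lacks it, I will accept it, even if both bands ride above the pure protein. Repeats will show how much scatter to allow. If I am unsure, I will spike the complemented lysate itself, and pursue faulty processing if two bands persist.

I must stick with the native standard, since mixing with lysate would never cancel the extra mass of a tag.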